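A hasty reader credits peroxide with all the antibacterial activity that honey loses when catalase is added. Catalase does destroy peroxide, but it can also weaken methylglyoxal, another antibacterial ingredient, for reasons that remain unsettled. Peroxide's share then comes out too large.

Similarly, endocytosis inhibitors lower the uptake of DNA nanostructures, apparently revealing their entry route. Yet the drugs can also reduce attachment to the cell, and nobody knows why. In both cases, a reagent touches two processes that feed one measurement.

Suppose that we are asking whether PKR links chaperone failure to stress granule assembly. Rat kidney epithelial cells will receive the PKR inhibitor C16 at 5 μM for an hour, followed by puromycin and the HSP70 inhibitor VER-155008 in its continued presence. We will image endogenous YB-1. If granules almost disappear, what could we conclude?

Granule loss, like lost antibacterial activity or uptake, sums everything the reagent has done. Here the second process appears to involve nuclear RNA-binding proteins. C16, like actinomycin D, shifts HuR and TIA-1 into the cytoplasm, possibly absorbing the free mRNA that would otherwise condense. We could therefore place PKR in a pathway where it has no role. Indeed, this pretreatment largely eliminates even arsenite granules, which are triggered mainly through HRI, without reducing eIF2α phosphorylation.

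We could conclude only that assembly is sensitive to C16. To go further, stain HuR with the drug alone and with stress, and divide mean nuclear by mean cytoplasmic intensity in each cell. A value below vehicle marks relocation, without proving it responsible. Wash out C16 while maintaining stress, expecting nuclear HuR and granules to return together over about an hour. Test PKR itself by genetic depletion.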